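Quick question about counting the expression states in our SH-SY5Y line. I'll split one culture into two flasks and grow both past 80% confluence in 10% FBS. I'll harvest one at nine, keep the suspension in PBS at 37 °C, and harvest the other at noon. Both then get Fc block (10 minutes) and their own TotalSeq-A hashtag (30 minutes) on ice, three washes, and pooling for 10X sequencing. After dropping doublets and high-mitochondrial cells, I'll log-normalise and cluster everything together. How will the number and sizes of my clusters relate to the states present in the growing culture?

Sequencing reports the RNA each cell holds at capture, including anything induced after harvest. Your first suspension spends three hours detached, without serum or nutrients, and warm enough to keep transcribing. That is ample time for a broad stress response, probably involving FOS, JUN, ATF3 and DDIT3, while short-lived growth transcripts decay. Many affected cells will pass your mitochondrial filter. Even a perfectly uniform culture would probably give two groups after this treatment.

Separate flasks and hashtag reactions could also introduce differences, but sister cultures stained identically on ice should differ too little to form their own clusters.

I therefore expect your clusters to overcount the growing states, with real states, including cell-cycle phases, appearing in fresh and stressed versions, or being obscured within a large stressed cluster. Sizes will partly reflect your pooling ratio and survival during the hold. The sign will be clusters dominated by the nine o'clock hashtag and rich in stress transcripts.

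Harvest both flasks together and keep them cold, or leave the first in its medium until noon. If the data already exist, estimate states from the noon cells alone, checking that they persist across clustering resolutions.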